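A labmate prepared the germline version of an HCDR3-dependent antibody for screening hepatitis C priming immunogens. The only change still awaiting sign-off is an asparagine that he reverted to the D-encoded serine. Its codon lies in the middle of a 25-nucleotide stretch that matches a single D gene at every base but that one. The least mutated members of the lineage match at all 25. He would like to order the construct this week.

The usual first move is to restore whatever the D gene encodes, and here that is correct.

Alignment can mislead at an ambiguous junction position, where trimming, added nucleotides and the J segment give different people different residues. For a priming screen, such a position should be left open in a search of unexposed repertoires and filled with the commonest amino acid.

This codon, however, has a convincing D match on both sides, well away from either join. Its less mutated relatives also retain the germline base. The serine is clearly templated and the asparagine is a somatic substitution, so there is no junction ambiguity for a repertoire tally to resolve.

He should keep the serine, verify the reading frame and the other templated reversions, and place the order. He should keep it even if binding falls, because restoring asparagine would give the probe a product of maturation. As with any single germline construct, hits will eventually need testing against a range of natural junctions. The change is approved as submitted.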